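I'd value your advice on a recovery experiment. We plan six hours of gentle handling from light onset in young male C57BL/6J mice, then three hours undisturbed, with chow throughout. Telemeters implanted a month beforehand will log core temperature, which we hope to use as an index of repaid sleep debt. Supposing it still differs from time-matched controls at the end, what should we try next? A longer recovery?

Postoperative fever would be many people's first thought, but a month's healing makes it unlikely. I'd look instead at the assumption that only one debt is being repaid. A challenge that drains two reserves sets off two recoveries, and a signal sensitive to both can't time either alone.

Your mice may finish handling about 5% underweight and spend the next six hours eating extra. A deficit can cool a mouse and meals warm it, so you could read either as lingering sleep debt.

Before extending recovery, see whether energy balance is involved, because labs don't agree: intake during handling may hold steady or more than double. Track food through both periods, and compare weights with two baseline days at matching hours. If handled mice eat more while kept awake, equalise intake or remove both groups' chow, remembering that a deficit is still possible. If they lose weight, go beyond pair-feeding. Fast a third group to the same loss while letting it sleep, return its chow when handling ends, and compare all three temperature curves.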